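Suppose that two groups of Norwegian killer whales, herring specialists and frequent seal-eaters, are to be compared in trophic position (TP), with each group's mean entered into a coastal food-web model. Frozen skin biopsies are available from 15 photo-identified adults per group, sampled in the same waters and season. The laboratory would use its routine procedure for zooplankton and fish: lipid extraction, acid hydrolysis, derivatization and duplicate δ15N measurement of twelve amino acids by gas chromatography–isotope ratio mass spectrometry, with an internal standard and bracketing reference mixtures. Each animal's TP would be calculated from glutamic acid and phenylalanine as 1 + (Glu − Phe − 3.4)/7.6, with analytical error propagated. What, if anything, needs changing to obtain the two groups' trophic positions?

The calculation requires reliable isotope measurements, a baseline and an appropriate enrichment per trophic step. Frozen skin supplies ample protein, and both amino acids are recovered by the stated procedure. Phenylalanine approximately tracks each animal's baseline, while matched sampling limits seasonal differences. Fifteen animals per group reduce the standard error to about a quarter of the individual standard deviation.

That leaves the constants. The 3.4‰ term describes aquatic primary producers and suits a phytoplankton-based web. The 7.6‰ divisor assumes that every step enriches glutamic acid relative to phenylalanine as it does in zooplankton and many fish. Enrichment, however, depends on diet quality and nitrogen metabolism, and is generally much smaller in urea-excreting carnivores eating protein-rich prey.

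For illustration, take herring at TP 3.2 and a mammalian step of 3.5‰. A herring specialist is then at 4.2, but the equation returns 3.2 + 3.5/7.6, or about 3.7. A whale eating only herring-fed seals is at 5.2, but returns about 4.1. Both means are too low, and their difference is more than halved. Identical processing therefore does not cancel the bias, and propagating analytical error does not capture it.

The laboratory procedure can stay, but the conversion should treat mammalian steps separately. With Δ = Glu − Phe, use TP = TP(herring) + [Δ(whale) − Δ(herring)]/D, where D is the enrichment per mammalian step. Measure local herring by the same procedure, obtaining their TP from the usual equation and estimating D from the difference between specialists and herring. This places the specialists one level above herring by dietary assumption and estimates the seal-eaters against that anchor. Carry the uncertainty in herring TP and D, including possible differences between seals and whales, into the food-web model.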